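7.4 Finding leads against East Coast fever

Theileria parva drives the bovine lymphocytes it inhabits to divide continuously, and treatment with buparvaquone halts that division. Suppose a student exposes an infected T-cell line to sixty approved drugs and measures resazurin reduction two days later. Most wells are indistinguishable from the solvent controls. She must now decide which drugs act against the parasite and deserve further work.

That decision requires a measurement of the parasite. Host viability errs in both directions: a general poison looks active, while a drug that depletes parasites about as well as buparvaquone can leave growth intact for days. Each schizont contains many nuclei, and those remaining may sustain the host, although this is unproven.

The student should therefore examine all sixty drugs by fluorescence microscopy, beside solvent and buparvaquone controls. After staining with DAPI and a parasite nuclear marker, she counts nuclei in at least 50 cells per condition in three experiments. The percentage of infected cells is inadequate, because a shrunken schizont still scores as an infection.

Parasite reduction = 1 − (nuclei per treated cell / nuclei per solvent-treated cell).

A hit is a reduction beyond control variation, for example three standard deviations. Host numbers serve only to sort hits afterward into those that spare the host and those needing toxicity tests on uninfected cells.

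Evidence for host-sparing activity is narrow and confined to culture, so she should verify hits at lower concentrations and in another infected line.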